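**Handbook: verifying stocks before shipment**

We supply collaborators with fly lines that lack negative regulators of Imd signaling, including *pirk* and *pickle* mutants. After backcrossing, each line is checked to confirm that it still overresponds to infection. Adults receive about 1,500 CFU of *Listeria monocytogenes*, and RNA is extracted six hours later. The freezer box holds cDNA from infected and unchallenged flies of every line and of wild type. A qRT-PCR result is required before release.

At this dose and time, Diptericins can look normal in a perfectly good mutant stock, just as they can after a strong *Providencia rettgeri* infection.

1. Base release on *Attacin D* (*AttD*). In both infections it depends on Imd alone and can climb beyond the infected wild-type level.
2. Normalize to a reference gene and calculate 2^(−ΔΔCt) against infected wild type. Run the unchallenged samples too, because they expose differences in resting expression.
3. Use Diptericin only to confirm induction. Demanding that it rise further could make you discard a valid line.
4. Include a previously verified *pirk* mutant. Experience in other labs is mixed, so confirm that *AttD* exceeds wild type here. If it does not, try another transcript or a lower dose.
5. Revalidate whenever the challenge changes, choosing transcripts whose induction is lost in *Relish* mutants and retained in *spätzle* mutants. Toll input varies with the stimulus and can hide loss of Pickle, which represses Relish-only transcription. *Defensin*, for example, reveals that loss with *Listeria* but misses it with *P. rettgeri*.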